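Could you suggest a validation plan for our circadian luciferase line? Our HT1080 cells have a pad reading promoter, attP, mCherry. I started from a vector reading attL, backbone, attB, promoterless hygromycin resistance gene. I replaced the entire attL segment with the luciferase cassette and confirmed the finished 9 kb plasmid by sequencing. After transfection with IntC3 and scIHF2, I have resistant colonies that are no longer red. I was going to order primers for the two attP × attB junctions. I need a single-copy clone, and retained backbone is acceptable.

Go ahead and order those primers. The route becomes a concern when a donor offers IntC3 both attB and attL, because the enzyme then tends to insert the intact plasmid through attL. Your cloning removed attL, and sequencing confirmed the finished construct. That leaves ordinary attP × attB recombination, with no attL route to screen for.

Here is how I would proceed.

1. Build the expected sequence from your finished plasmid, opened at attB. It should read genomic flank, pad promoter, attR, hygromycin resistance gene, luciferase cassette, backbone, attL, mCherry, genomic flank. Recombination creates that attL, so finding it does not mean that the old vector has crept back in.

2. Compare your selection with the map. The resistance gene lands directly behind the pad promoter, while mCherry is separated from it. Resistant cells that have lost their red color are therefore the right candidates, although phenotype alone does not prove targeting.

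3. For the upstream junction, pair a forward primer in the pad promoter with a reverse primer in the resistance gene. For the downstream junction, pair a forward primer near the end of the backbone with a reverse primer in mCherry. Run untransfected cell DNA, donor alone and water alongside the samples.

4. Take colonies with both bands through single-cell cloning. Repeat the reactions on the subclones and sequence across both crossovers.

5. Use overlapping PCRs to show that the resistance gene, luciferase cassette and backbone are intact and in order.

6. Choose a Southern digest that cuts within the insert and out in the genomic flank, and probe for luciferase. Look for one band of the predicted size. Additional bands suggest tandem copies or insertions elsewhere.

7. Check luminescence rhythms in the clones that pass, and freeze early stocks. Since you can tolerate backbone, no excision step is needed.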